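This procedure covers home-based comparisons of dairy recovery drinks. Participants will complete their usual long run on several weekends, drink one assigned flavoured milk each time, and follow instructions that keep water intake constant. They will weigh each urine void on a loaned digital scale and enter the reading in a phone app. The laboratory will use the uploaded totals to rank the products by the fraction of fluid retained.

1. Have participants log every bowel movement throughout urine collection, with consistency and approximate mass. Flavoured milk is partly malabsorbed after prolonged running and sometimes causes diarrhoea, even without known lactose intolerance. The formula (intake − urine)/intake counts that water as retained.
2. Require an entry of zero when nothing is passed. Responses vary widely, and a blank could mean either no stool or no record.
3. Ask about diarrhoea after collection ends, because symptoms increase around three to four hours into recovery.
4. Note the weather and drinking pace. The effects are established for mild dehydration, temperate conditions and fairly quick drinking, so let the logs show what happens in other sessions.
5. For each pair of products, calculate the lower-urine product's mean urine saving and mean extra stool. Testing the same person repeatedly does not cancel unequal stool losses.
6. Where stool logs are missing, report retention as an upper bound.
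7. Accept the ranking when the extra stool is small beside the saving. When it rivals the saving, mark that pair unresolved unless stool water can be measured and subtracted.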